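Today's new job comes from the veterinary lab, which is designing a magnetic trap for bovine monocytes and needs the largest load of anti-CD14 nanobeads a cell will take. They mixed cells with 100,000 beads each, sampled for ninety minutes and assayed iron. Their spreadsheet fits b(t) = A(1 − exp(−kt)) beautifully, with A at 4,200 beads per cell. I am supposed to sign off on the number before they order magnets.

What does A actually tell me? It marks where binding stopped in that suspension, and capacity could be two or three times higher. About 96% of the beads were left over, but I don't know that they were usable. If antibody number and orientation vary, the good binders may have run out first. That mechanism is only plausible, and I can't assume cattle cells behave this way, so I need to offer fresh beads and see.

I'll set up parallel tubes for one to five rounds, each holding a million cells in 100 µL of cold PBS with BSA. Each round means adding 100,000 fresh beads per cell, incubating for 30 minutes at 4°C with gentle mixing every 10 minutes, spinning at 300 × g for 10 minutes and discarding the liquid. Finished tubes get two washes and an iron assay against standards containing cells. Antigen-negative cells must follow the same schedule, since background accumulates too.

I'll sign off on the load that further rounds no longer raise. Meanwhile, 4,200 is an apparent plateau at their dose.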